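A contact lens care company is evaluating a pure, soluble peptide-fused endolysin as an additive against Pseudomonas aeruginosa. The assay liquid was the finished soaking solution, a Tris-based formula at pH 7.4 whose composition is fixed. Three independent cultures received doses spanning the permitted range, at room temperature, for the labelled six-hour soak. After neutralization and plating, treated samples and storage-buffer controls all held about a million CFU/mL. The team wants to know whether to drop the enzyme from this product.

Colony counts arise from cells surviving an enzyme in a particular liquid for a particular time. A negative therefore belongs to those conditions. When the liquid is an arbitrary screening buffer, a fusion may still kill elsewhere, so buffer, pH and exposure need varying together before rejection.

Here, however, the liquid is the unchangeable product, tested as it will be used, so the ordinary reading holds. Log reduction equals log10(control CFU/treated CFU), and equal counts give zero. Drop the enzyme from this product, recording no detectable killing in this formulation within six hours.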